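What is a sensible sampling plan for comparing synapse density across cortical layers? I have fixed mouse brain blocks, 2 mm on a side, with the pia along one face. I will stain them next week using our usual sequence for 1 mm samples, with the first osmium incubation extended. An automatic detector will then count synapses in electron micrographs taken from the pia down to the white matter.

Settle the staining first, or uneven contrast could masquerade as layer differences. If your sequence includes separate ferrocyanide, a short bath can leave deep synapses faint. Longer baths can extract osmium from the pia inward, and very long ones at room temperature can disintegrate tissue. Neither depth-squared scaling nor a fixed ceiling is dependable. Experience varies among labs, though 17–22 hours at room temperature, followed by additional osmium, can stain such blocks evenly. Use a complete validated protocol, or vary only this bath across 1.5–24 hours and compare outer and central electron micrographs before counting.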